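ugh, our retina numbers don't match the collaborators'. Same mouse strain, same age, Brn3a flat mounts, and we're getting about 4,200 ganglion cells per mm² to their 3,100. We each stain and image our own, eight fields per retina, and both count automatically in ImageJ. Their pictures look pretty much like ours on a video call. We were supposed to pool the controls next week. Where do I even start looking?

Start by swapping raw images, about ten each, and running your own analysis on the other lab's files. My first suspect is the ImageJ settings, with field position close behind, and you wouldn't spot either on a video call. Have both labs hand count the same three or four fields too, so you know which result is closer.

If the same images give different counts, compare threshold, minimum particle size and watershed. A low threshold or size cutoff admits specks, a high threshold loses dim nuclei, and skipping watershed merges neighbours. If either lab uses the ITCN plug-in, check that it's the UC Santa Barbara version with a threshold field, since a copy without one may overcount. Check whether size limits are in pixels or µm² and whether edge cells are treated alike, then share one macro that matches the hand counts within 5 to 10%.

If the counts agree, ask where the eight fields sit. Mouse ganglion cell density falls substantially towards the periphery, so sampling more centrally could easily explain your gap. Agree on fixed positions, say 1 and 2 mm from the optic nerve head in each quadrant, and reimage the existing mounts. Each lab should also image a stage micrometer, since a 16% difference in linear scale would produce the whole discrepancy, and a wrong calibration travels with the file.

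If all that matches, post each other a couple of slides. Different answers from the same slide point to imaging, such as a single plane missing nuclei that a stack catches. Matching answers point to the preparation, such as weaker staining or shrinkage, so compare antibody, fixation and total retinal area. Shrunken retinas have higher density but the same total cell number. Only after that would I consider a real substrain difference.

Hold off pooling until you agree on shared material, which is realistic by next week if it's settings or sampling. If an offset remains, compare each lab's experimental animals with its own controls and include lab as a factor in the analysis.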